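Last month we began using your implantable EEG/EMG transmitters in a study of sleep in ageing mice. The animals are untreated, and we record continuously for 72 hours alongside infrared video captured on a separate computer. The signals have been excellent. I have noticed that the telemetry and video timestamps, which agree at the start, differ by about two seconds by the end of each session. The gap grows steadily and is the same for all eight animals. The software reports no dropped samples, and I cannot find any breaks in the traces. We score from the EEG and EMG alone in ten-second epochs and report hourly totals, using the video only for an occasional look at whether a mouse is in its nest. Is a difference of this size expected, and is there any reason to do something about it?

Yes, that is expected, and for your analysis there is no need to correct it. The telemetry system and video computer keep time with separate clocks, which run at very slightly different rates. Two seconds in 72 hours is about eight parts per million, well within the normal tolerance of quartz clocks. A steadily growing gap, identical across animals and with no lost samples, is just what that produces.

Your sleep scores and hourly totals come entirely from the EEG and EMG, so the offset does not affect them. Even at its largest it is a fifth of an epoch, too small to matter when checking whether a mouse is in its nest. Just keep making sure the clocks agree at the start of each session.

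If you later want to match brief events, such as twitches, to the video, you can correct the drift proportionally, at about 0.7 seconds per day. Noting the final offset for each session would let you do that retrospectively. Otherwise, carry on as you are.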